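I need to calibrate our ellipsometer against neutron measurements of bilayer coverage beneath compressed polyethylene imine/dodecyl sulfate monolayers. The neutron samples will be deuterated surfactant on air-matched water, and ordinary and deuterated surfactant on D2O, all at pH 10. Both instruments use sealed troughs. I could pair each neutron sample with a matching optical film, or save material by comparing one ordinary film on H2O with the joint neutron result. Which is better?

The obvious worry is D2O exchanging with room moisture, but the sealed troughs take care of that.

What matters more is that the cheaper route declares four preparations structurally identical. An assumption built in like that passes its error to everything calculated afterwards. Someone who fixes an evolutionary tree's root in the wrong place gets distorted branch durations, even with the right clock.

A common coverage would be my root. If one film lacked patches, the joint fit could lower everyone's coverage or distort the bound polymer, and my calibration would inherit the error.

That is a real possibility here. Two contrasts can agree near 40% while deuterated surfactant on D2O shows no extended structures. Isotopes may alter assembly, although film variability or misassigned polymer could contribute.

I'll make matching films, with repeats. First I'll simulate each contrast from zero to above 40%. Then I'll share the monolayer parameters while fitting the bilayer and its attached polymer independently per contrast, permitting zero. If that clearly outperforms the tied fit, each optical reading gets paired with its own composition's coverage, and any zero gets recorded as unresolved.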